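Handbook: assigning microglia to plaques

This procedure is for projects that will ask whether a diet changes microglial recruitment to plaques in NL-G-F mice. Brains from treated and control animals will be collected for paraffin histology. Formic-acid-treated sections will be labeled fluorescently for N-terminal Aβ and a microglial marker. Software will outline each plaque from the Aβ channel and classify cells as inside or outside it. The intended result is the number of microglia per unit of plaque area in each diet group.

Settle fixation before collecting tissue, because both the cell assignments and the denominator depend on the plaque outline. In this line, paraformaldehyde (PFA) gives a diffuse halo of N-terminal Aβ and Aβ38, while Bouin's or Davidson's gives compact plaques. A cell could thus count as inside with one fixative and outside with another.

1. Perfuse animals from both diet groups with saline or PBS. Immerse one hemisphere in 4% PFA and the other in Bouin's for one day. Pairing separates the fixative's effect from variation between mice. Never let Bouin's dry, as dry picric acid is explosive.
2. Dehydrate and embed the pairs alike and cut at 6 µm, so that fixation is the only processing difference.
3. Dewax and treat with 98% formic acid for four minutes. Do not change to citrate autoclaving. The Aβ38 halo persists with it, and Aβ42 becomes faint after PFA and undetectable after Bouin's.
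4. Stain for N-terminal Aβ with the microglial marker, confirming that the marker works in both preparations. Double-label neighboring sections for Aβ38 and Aβ42. Aβ42 alone would make the preparations seem equivalent.
5. Use identical imaging settings and outlining rules. Compare edges, Aβ38 signal and microglia per plaque area within each mouse, to learn whether a changed outline reaches the final result.
6. Keep the usual protocol if hemispheres agree across animals. Otherwise, report the outline and any affected measures as fixative-dependent. Do not claim that either boundary is the one microglia met in life without independent evidence, since the native appearance is unknown.
7. Test the diet effect within one fixative, never with pooled sections or with controls fixed differently, because an outline difference could mimic recruitment. If the software needs compact outlines, use the Bouin's hemispheres for both groups and name the fixative beside the result.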